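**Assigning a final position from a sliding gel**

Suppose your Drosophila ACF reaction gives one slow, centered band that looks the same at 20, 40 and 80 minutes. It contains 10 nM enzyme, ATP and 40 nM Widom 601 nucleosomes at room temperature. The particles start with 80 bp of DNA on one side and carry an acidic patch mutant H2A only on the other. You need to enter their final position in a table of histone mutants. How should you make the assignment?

A quick entry of "centered" would list an intermediate as the final product. With limiting ACF, these nucleosomes can center early and move on toward an end only overnight or over days. The reaction is slow and unfinished, so three matching lanes do not establish an endpoint.

1. **Run an excess-enzyme course.** Use 100 nM ACF, 40 nM nucleosomes and 2 mM ATP, with your normal sampling times. This takes ten times the enzyme, but it is the most informative step because it shows both centering and onward movement within an ordinary course.

2. **Sample your usual reaction overnight.** Hold the 10 nM reaction at room temperature and take an aliquot at about 17 hours, leaving enough for later. The long delay is known only qualitatively, for one ACF preparation, so your timing may differ.

3. **Keep controls for the full duration.** Include no-ATP and wild-type reactions, because aging could also shift bands. If the no-ATP sample drifts, or wild-type nucleosomes lose centering or fall apart, correct reaction stability before interpreting late samples.

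4. **Extend only when needed.** Take another aliquot at about 90 hours if the excess and overnight results disagree, the bands keep changing or you lack enzyme for step 1. This takes nearly four days and reveals the shift toward an end, but do not assume that the shift is complete.

5. **Map before naming an end.** The two ends cannot be distinguished by gel mobility. If the table must specify one, locate the octamer by H2B(S53C) cross-linking.

6. **Make the entry.** If both the excess course and the overnight sample stay centered, enter "centered" and keep the short assay. If only the asymmetric substrate moves on, and only with ATP, enter "centers transiently, then moves toward an end", together with the enzyme concentration and incubation time.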